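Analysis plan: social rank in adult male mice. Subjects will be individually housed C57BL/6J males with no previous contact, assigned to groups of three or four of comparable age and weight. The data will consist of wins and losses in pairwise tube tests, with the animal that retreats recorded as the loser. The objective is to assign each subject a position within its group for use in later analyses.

Tube contact alone is unlikely to stabilize ranks among strangers within a week, probably because it provides little territorial interaction. Every pair will therefore first meet for 30 to 60 minutes in each partner's home cage. An animal's share of the pair's defensive time, rather than its aggression or weight, will be our predictor of low rank. Daily tube tournaments will then run for at least seven days, and assignment will require four unchanged round robins. Since evidence across laboratories is inconsistent, we will test our groups' stability against randomly generated outcomes.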